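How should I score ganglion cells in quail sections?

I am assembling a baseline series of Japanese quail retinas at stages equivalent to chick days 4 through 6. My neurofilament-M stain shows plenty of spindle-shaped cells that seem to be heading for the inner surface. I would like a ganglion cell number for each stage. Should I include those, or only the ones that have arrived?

Such images arise, at least in chick, because precursors of every retinal neuron type briefly express neurofilament-M and the RA4 antigen. Amacrine and horizontal precursors also move inward, so neither a spindle shape nor arrival establishes identity.

Through the equivalent of chick day 6, score cells that have Islet1 (or Hu C/D) without Prox1. At your oldest stage, also discard choline acetyltransferase-positive cells, because early cholinergic amacrine cells pass that test. The evidence is largely qualitative and comes from chick, so check against Brn3a in quail.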